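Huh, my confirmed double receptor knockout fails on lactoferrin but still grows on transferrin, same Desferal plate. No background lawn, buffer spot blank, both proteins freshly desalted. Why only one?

Assuming you removed both the transferrin and lactoferrin receptors, my best bet is too little Desferal for transferrin. A level that clears the lawn can still allow receptor-independent growth at the spot, even with desalted protein. I'd consider these in order:

1. Transferrin is probably giving up some iron to other transporters. Lactoferrin holds it more tightly, so each protein needs its own Desferal calibration. Acidity also loosens transferrin's iron, so if more chelator fails, use 30% saturated protein with bicarbonate, and buffer the agar to pH 7.4.
2. Serum transferrin can carry haem or haemoglobin, which survives desalting and isn't blocked by Desferal. Try another lot or recombinant protein, or repurify by ion exchange.
3. A transferrin route may remain. If you deleted tbpB, TbpA alone can often support growth, and if your double is lbpA and lbpB, this result is exactly what you'd expect. Otherwise, look for a second receptor or a siderophore in the genome.

For the quickest test, raise Desferal in steps and use a level where the mutant fails but the parent grows strongly. For M. catarrhalis on BHI, try 30 to 50 µg/ml, though other strains and media may differ. Check that the parent grows on your lactoferrin too, or that negative means little.

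If growth persists, spot the current transferrin, an apo version made from that same lot, a different lot and the 30% preparation on both parent and mutant. Growth on the apo protein points to haem, which usually survives iron stripping, while losing mutant growth only at 30% points to iron release.

If every iron-loaded preparation still feeds the mutant, a dot blot with labelled transferrin will show whether surface binding remains.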